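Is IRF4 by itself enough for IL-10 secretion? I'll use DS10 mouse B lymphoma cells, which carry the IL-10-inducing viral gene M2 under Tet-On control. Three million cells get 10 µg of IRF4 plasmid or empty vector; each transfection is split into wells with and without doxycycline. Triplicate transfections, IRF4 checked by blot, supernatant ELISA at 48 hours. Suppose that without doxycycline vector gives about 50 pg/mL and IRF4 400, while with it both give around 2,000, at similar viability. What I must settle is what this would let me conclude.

I could conclude that raising IRF4 is enough to drive IL-10 secretion in these cells without inducing M2. The increase is about eightfold, reaching roughly a fifth of the level seen with M2 induction.

Tet-On promoters can leak, so could background M2 be responsible? The vector cells have the same cassette and medium, yet make only 50 pg/mL. Even if all of that came from leak, it is just 2.5% of the induced output and cannot account for the extra 350 pg/mL. IRF4 would have to depend on a trace of M2 that does almost nothing alone. Nothing here suggests such cooperation, and IRF4 is a transcription factor that can act on the Il10 locus directly, so the simpler reading is much more likely.

The matching values with doxycycline show that both transfections remain equally able to secrete, and similar viability argues against a survival effect. IRF4 alone gives a partial response, although this comparison does not say whether the shortfall reflects untransfected cells or additional signals from M2.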